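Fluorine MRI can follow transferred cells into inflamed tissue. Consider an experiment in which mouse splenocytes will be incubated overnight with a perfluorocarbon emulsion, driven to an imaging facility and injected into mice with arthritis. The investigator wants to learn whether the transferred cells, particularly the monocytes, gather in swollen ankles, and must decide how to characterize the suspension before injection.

Count the live monocytes in the labeled suspension before injecting it, even if viability is excellent. The reason comes from human blood mononuclear cells. There, at least one protocol of overnight perfluorocarbon labeling and transport leaves the measured CD11b+CD14+ fraction at about a tenth of that in unlabeled cultures, with little change in overall viability. Whether mouse splenocytes behave this way has to be tested.

Divide one spleen preparation into labeled and unlabeled cultures of equal size, then harvest and transport them identically. Stain for viability, CD45, CD11b, Ly6C and Ly6G, and add counting beads. Identify monocytes by several markers, excluding Ly6G+ neutrophils, because a single dimmed marker can mimic missing cells. Monocytes per tube equal monocyte events multiplied by beads added and divided by bead events. Scale this to the whole harvest.

Without that count, a faint ankle signal could reflect either poor homing or an injection containing few monocytes. If the paired counts agree across several mice, keep the planned dose. If labeling lowers them, set the number of donor spleens from the labeled yield.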